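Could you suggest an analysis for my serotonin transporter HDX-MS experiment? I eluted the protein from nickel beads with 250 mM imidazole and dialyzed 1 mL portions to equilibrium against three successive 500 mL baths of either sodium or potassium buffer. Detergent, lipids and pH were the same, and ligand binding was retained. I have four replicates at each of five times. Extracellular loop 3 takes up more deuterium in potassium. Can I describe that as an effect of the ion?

Your three dialysis baths are the deciding detail. Each lowers small solutes about 500-fold, which takes the imidazole down to a nominal few nanomolar and also clears eluate sodium from the potassium sample.

Trouble arises when people dilute an eluate directly and leave millimolar imidazole behind. It can increase this transporter's exchange in potassium with little effect in sodium, so it survives subtraction and resembles an ion response. Your preparation has eliminated that cause, and you need no extra imidazole controls.

Go ahead with a standard two-state analysis. Subtract mean sodium uptake from mean potassium uptake for every peptide and time. For independent replicates, the standard error is √[(s₁² + s₂²)/4], where s₁ and s₂ are the two standard deviations. Derive your cutoff from those errors, expecting something around 0.3–0.5 deuterons. Look for support from adjacent times and overlapping peptides.

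If loop 3 passes, describe it as exchanging more in potassium than in sodium under your detergent conditions, and include the dialysis schedule in your methods.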